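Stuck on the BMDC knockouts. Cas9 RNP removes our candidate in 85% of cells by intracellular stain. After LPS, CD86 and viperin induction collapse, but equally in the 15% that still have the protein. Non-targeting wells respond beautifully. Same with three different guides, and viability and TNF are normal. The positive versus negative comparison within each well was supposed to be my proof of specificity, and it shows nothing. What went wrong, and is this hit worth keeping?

Keep it. My best bet is that your gene is needed to make type I interferon. After LPS, viperin and much of CD86 induction depend on secreted IFN-beta, so when 85% of cells stop producing it, their intact neighbours go short too. A comparison within the well cannot detect that. Three concordant guides argue for specificity, and normal TNF points towards the TRIF/TBK1/IRF3 branch.

The quickest test is to add IFN-beta, around 100 to 1,000 U/ml, with and without LPS. Rescue in both populations places the defect upstream of the receptor. Also measure Ifnb1 RNA at 2 hours and secreted IFN-beta at 4 to 6 hours, and check that IFNAR1 blockade reproduces the phenotype in non-targeting wells.

To recover your internal comparison, use a readout that precedes secretion, such as IRF3 phosphorylation or nuclear entry at 30 to 90 minutes, co-stained for your candidate. You can also mix labelled edited cells 1:9 with control cells, which should restore their CD86 and viperin.

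Less likely, the positive 15% carry in-frame edits that preserve the epitope but destroy function. Suspect this if IFN-beta fails to rescue either population, and sort and sequence them.

For formal proof of specificity, re-express a guide-resistant cDNA and compare separate wells.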